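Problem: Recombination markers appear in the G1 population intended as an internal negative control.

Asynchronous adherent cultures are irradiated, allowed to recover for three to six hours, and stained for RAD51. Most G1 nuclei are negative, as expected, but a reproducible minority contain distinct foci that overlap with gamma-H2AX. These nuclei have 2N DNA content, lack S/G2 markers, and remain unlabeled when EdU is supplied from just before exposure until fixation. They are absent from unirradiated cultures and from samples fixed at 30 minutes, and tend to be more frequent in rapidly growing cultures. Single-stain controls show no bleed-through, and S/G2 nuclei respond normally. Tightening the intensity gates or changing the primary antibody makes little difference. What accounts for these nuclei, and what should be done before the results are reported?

These are most likely daughters of cells that were in late G2 or mitosis during irradiation and divided during recovery, carrying damage into G1. Having finished replication, they took up no EdU, and division left them 2N without S/G2 markers. Their delayed appearance and association with rapid growth both fit.

First inspect existing images for sister pairs, micronuclei and bridges. Then repeat with nocodazole from one hour before exposure until fixation to block entry into G1, which should largely remove the positive 2N nuclei. Start at 50 ng/ml and use the lowest concentration that stops division. Exclude mitotic and 4N cells, and confirm that S/G2 nuclei still form foci. In parallel, use cytochalasin B (about 3 µg/ml) from just before exposure, so that cells that divide become binucleate. Include vehicle and unirradiated controls for both drugs. Live imaging followed by staining of the same fields is the drug-free fallback, and is preferable for long recoveries because prolonged mitotic arrest itself causes damage.

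If division accounts for the foci, report these cells separately and restrict the negative control to cells that were in G1 at exposure. If foci persist in undivided cells, consider genuine G1 loading, which can occur at centromeric and ribosomal DNA breaks, and test its location and dependence on resection. A partial drop suggests both sources.

In either case, state the frequency, dose, recovery time and gating criteria, and specify whether phase was assigned at exposure or fixation. The foci alone do not demonstrate recombination in G1.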